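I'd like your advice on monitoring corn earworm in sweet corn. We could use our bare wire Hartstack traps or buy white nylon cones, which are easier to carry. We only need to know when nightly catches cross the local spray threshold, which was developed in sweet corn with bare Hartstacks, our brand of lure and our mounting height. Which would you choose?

One of those is much easier to see against a crop, and insects following a scent may use vision to finish the journey. Earworm males seem to do so even at night, which is probably why bare wire can catch far fewer than white nylon. If you were collecting moths in bulk, I would have you wrap the wire in white cheesecloth.

A low catch can mislead a spray decision, however, only if it is judged against numbers from a more efficient trap. Your threshold came from the very design you own, so the moths it misses are already allowed for. A brighter trap could cross that threshold with no more moths in the field.

Use the Hartstacks, leave them bare, and apply the threshold as published.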